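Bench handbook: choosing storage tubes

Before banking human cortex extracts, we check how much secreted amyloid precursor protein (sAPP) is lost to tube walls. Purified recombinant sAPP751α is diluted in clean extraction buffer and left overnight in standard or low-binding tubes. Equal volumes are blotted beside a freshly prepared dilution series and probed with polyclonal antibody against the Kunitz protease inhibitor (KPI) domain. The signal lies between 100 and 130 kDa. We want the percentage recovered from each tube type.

Measure all the signal in that range and report it as sAPP751α. Cortex extracts need more care, because anti-KPI can detect an unidentified band near 100 kDa, and the upper band can include full-length APP. These tubes contain only one purified, secreted form, so there is no source of APLP2, immature cellular APP or full-length protein.

1. Choose an unsaturated exposure, because clipped pixels hide differences between tubes.
2. Draw one box covering the whole 100–130 kDa signal and use the same size in every lane. All of that signal comes from the protein you added.
3. Subtract background from a nearby empty area, so that membrane haze does not count as recovery.
4. Convert intensities to amounts using the fresh dilution series. Stay within its linear range, where signal tracks amount.
5. Calculate recovery as 100 × amount measured ÷ amount expected in the loaded volume. Average replicate tubes to reduce pipetting noise, and choose the type with the better recovery.

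No cleavage-specific antibody is needed for this comparison.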